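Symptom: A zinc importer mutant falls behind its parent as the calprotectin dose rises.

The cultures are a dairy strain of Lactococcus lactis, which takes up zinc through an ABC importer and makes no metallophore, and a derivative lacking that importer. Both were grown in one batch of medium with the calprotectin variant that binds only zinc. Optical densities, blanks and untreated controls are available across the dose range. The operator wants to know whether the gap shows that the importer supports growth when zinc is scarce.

Read the gap as evidence that the importer supports growth under zinc limitation, and quantify it in the ordinary way. Subtract the blanks and calculate R for each strain by dividing its treated optical density by its untreated optical density. At each dose, the defect is 1 − R(mutant)/R(parent). Restoring the importer genes is the usual confirmation that the deletion is responsible.

Such a gap needs more caution in bacteria that also collect zinc with a broad-spectrum metallophore, such as staphylopine. The zinc-only variant leaves manganese and ferrous iron available, and the freed metals appear to obstruct that second route. The direct importer can then look necessary even though the cells manage without it against native calprotectin.

This strain makes no metallophore, so it has no such route to obstruct. The question also concerns zinc scarcity, which is what the variant imposes. There is no need to repeat the plates or add metal titrations on this account. State the variant, medium and doses alongside the result.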